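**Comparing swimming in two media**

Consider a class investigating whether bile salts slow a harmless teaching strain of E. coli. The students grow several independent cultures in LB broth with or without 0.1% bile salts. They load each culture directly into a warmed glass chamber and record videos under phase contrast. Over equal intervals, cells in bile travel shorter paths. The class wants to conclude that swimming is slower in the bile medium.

Distance can mislead in swim plates, where even 0.1% bile salts may soften 0.3% agar and enlarge halos. Moving pre-exposed cells to bile-free plates avoids that problem but risks missing a short-lived response. These students, however, filmed cells in their own broth, so there was no gel to weaken and exposure never stopped. The ordinary analysis applies. Divide each swimmer's path length by its tracking time, average within each culture, and compare the treatments, reporting the motile fraction alongside. Consistently lower speeds support the class's conclusion.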